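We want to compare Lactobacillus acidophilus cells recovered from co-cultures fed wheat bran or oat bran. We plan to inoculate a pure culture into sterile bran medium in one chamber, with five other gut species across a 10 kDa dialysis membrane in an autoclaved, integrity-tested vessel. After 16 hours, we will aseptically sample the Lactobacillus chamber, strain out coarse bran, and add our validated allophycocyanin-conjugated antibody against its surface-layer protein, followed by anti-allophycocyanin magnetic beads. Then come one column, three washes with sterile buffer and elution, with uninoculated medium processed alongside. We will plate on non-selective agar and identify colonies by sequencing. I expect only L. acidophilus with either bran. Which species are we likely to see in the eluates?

A species can appear on these plates only if living cells reach the sampled chamber or enter during processing. The possible routes can be followed in order.

The five other species begin across a 10 kDa dialysis membrane. Its pores are a few nanometres wide, whereas bacteria are hundreds of nanometres across. Metabolites can pass, but cells and spores cannot, and the integrity test addresses leaks. Bran naturally carries microbes, including resistant spores, but this medium is sterile and the vessel is autoclaved. Residual bacterial DNA in the bran could appear in direct sequencing of an eluate, but it cannot form colonies.

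Magnetic separation gives clean results most readily with freely suspended cells, and bran departs from that condition. Fine particles can pass the strainer, lodge in the column and carry attached bacteria through three washes, regardless of antibody specificity. In a mixed culture, that could bring other species into the eluate, perhaps differently for wheat and oat. Here, however, the particles come from a chamber containing a pure culture, so any living passengers are also L. acidophilus. Antibody cross-reactivity likewise has no second species to act on. These effects may alter yield, but they cannot add a species.

Handling is the remaining route. Sampling is aseptic, the wash buffer is sterile, and the uninoculated medium processed alongside would expose systematic contamination from the antibody, beads or columns. Non-selective agar and colony sequencing would allow a contaminant that grows there to be recognised.

The eluates should therefore yield only L. acidophilus with either wheat or oat bran, and the experiment can proceed as planned.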